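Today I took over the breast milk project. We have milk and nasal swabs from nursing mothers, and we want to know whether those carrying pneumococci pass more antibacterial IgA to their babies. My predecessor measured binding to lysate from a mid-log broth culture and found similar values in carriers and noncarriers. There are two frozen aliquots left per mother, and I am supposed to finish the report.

Antibodies raised by pneumococcal carriage generally recognize biofilm-grown cells better than broth-grown cells, reflecting how the bacteria live in the nose. Our flat comparison could therefore come from the coating. I will confirm a strong biofilm former with crystal violet, since a weak one would add little, and lyse its 24-hour adherent layer and mid-log cells identically. One aliquot per mother will be titrated against both at 2 µg/mL coating protein. Evidence is thinner for IgA than for serum IgG, so I cannot assume a gain in milk. I will compare both background-corrected readouts before writing “no difference.”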